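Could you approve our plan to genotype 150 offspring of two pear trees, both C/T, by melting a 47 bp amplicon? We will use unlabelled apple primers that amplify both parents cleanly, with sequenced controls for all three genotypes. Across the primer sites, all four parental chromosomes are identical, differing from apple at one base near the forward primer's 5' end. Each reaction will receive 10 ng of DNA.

Whenever a mixture is read through imperfect recognition, I ask whether one member loses more than another. In malaria-infected tissue, for example, probes that detect two species unequally inflate the share of the better-detected one.

A 5' mismatch on just one chromosome can likewise tilt a heterozygote's curve toward the matched homozygote, probably by giving that allele a head start. Your mismatch, however, is on every chromosome that the offspring can inherit. Any delay applies equally to C and T, leaving their ratio intact.

Go ahead with these primers and score the offspring against your controls as usual.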